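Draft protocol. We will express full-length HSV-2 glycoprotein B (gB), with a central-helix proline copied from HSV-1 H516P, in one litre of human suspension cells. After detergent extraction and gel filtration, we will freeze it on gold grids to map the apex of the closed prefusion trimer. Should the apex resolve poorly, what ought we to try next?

Comments. Before collecting more images, reconsider the substitution, which sits in a segment used by several conformations. Altering shared structure tends to damage more than the intended target. Alanines introduced to remove phosphorylation sites, for example, can also weaken a partner's binding, probably because it touches those residues.

Your proline is meant to prevent the straight postfusion helix, but closed gB has a straight helix too. That is probably why H516P leaves HSV-1 gB in an open, primed state. If HSV-2 behaves likewise, which needs checking, extra images would only refine the wrong conformation. Revise the fallback as follows.

1. Revert the proline, keeping the membrane-proximal region and N-terminal tethering helix.
2. Extract in DDM/CHS at pH 8, which leaves roughly 80% of wild-type HSV-1 gB closed.
3. Classify both proteins in three dimensions. If the proline is responsible, sealed apices should reappear in wild type.
4. If that sample is too mixed, test the aligned equivalent of S392C/A527C, a disulfide that makes HSV-1 gB uniformly closed, against your wild-type map.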